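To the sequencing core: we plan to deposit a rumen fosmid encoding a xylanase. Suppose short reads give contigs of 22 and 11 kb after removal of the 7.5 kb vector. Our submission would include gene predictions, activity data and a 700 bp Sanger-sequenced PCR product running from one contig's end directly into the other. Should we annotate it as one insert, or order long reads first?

Annotating two pieces as one does invite a question, since an unresolved pair can pass for a single unit. In fosmids, two unrelated inserts can share a circle with two backbones, which short-read assembly collapses and vector removal conceals. Genes then appear linked when they aren't, and your combined length would permit that.

However, that arrangement needs a whole vector copy between the contigs at both joins. Your PCR sequence would cross one join with no vector in it, making this an ordinary insert whose assembly was interrupted. Take your first option. Use the Sanger sequence to orient and merge the contigs, annotate the result as one insert, and deposit it. There is no need to order long reads.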